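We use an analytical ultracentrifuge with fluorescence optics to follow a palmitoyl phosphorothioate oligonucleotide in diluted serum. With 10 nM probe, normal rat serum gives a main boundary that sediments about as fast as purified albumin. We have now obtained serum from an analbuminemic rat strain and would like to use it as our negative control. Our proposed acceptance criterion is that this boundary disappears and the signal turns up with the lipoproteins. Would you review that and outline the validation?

A fluorescent boundary forms when the probe travels with whatever binds it, and its speed reflects the mass, shape and buoyancy of that complex. Different proteins of similar size can therefore contribute to one boundary. Your probe has two ways to bind, through its palmitate and through its backbone, and the backbone binds histidine-rich glycoprotein (HRG) tightly. Because HRG is close to albumin in size, a perfectly good assay could fail your criterion.

I would replace that criterion with a calculated expectation, as follows.

First, titrate albumin, HRG, transferrin, HDL and LDL against 2 nM probe by fluorescence polarization. Use rat components where possible, and obtain Kd both with and without the palmitate.

Second, measure those components in both sera. Animals lacking albumin raise their other proteins, often about twofold, and their lipoproteins can change too. Correct the concentrations for your dilution.

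Third, and most importantly, compute w = C/Kd for each component, with C as its molar binding-site concentration. Its approximate share is w/(1 + Σw). Use the measured, near-zero albumin level for the mutant, and add together the shares of components that sediment alike. A micromolar protein with low-nanomolar affinity has a weight in the hundreds before dilution, which can comfortably exceed the lipoproteins. The main boundary may well persist. Keep the probe well below the diluted HRG concentration, or the formula will fail as its sites fill.

Fourth, run both sera with free probe and unconjugated controls, and titrate each serum to compare overall affinity.

Fifth, selectively remove HRG from the mutant serum, compare it with a mock-depleted sample, and add purified HRG back. A boundary that falls and returns identifies the carrier.

Support for this behavior is limited, HRG is unconfirmed, and rats may differ from mice. Let that last experiment determine which sample can serve as your negative control.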